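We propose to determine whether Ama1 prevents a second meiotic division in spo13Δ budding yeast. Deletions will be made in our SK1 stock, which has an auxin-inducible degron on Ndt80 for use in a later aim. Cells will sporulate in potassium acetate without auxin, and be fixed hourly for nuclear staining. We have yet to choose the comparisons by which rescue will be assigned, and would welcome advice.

The comparisons must allow for the fact that the starting stock is already engineered within the circuit under study. An addition meant to lie dormant can still reduce a protein's abundance. Because genotypes differ in how much that reduction matters, neither a healthy parent nor a uniform background shows it to be neutral.

In this case Ndt80 switches on Ama1, which in turn drives Ndt80 degradation. The degron leaves only about a tenth of the normal Ndt80, even without auxin or TIR1. Otherwise normal cells cope, but about half of spo13Δ cells gain a second division. A rescued double mutant would therefore make AMA1 look far more important than the comparison justifies.

Please treat the tag as a third mutation. Build wild type, spo13Δ, ama1Δ and spo13Δ ama1Δ with each NDT80 allele, giving priority to the untagged double and tagged spo13Δ. Measure uninduced Ndt80 at matched meiotic stages with an antibody to the protein itself.

Define the deletion's effect as the fraction of double mutants dividing twice minus that of spo13Δ in the same background, with errors from independent cultures. State the interpretation in advance. Rescue in tagged spo13Δ identifies the tag as a suppressor, rescue requiring both changes is a joint effect, and only rescue that persists with untagged Ndt80 belongs to the deletion alone.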